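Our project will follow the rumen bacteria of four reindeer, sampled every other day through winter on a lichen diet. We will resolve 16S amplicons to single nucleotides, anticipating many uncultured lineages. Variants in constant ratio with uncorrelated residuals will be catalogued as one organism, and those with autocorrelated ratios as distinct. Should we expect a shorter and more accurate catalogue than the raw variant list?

Internal review: This paragraph equates travelling together with being contained together. Wherever separate entities are tightly coupled, they may hold proportions as faithfully as parts of a single entity do. And where containers differ in their contents, a changing blend of them can make true companions seem independent.

A fibre degrader and a consumer of its products might therefore become one entry, while copies spread unevenly among strains might become two. The list can only shrink, but its accuracy is uncertain. The limited evidence for such errors comes from the human tongue, so in the rumen this is a suspicion to test.

Constant ratios should not be taken to establish shared cells, or autocorrelated ones to exclude them. Use covariation to select pairs, classify both sequences, calculate their identity, and search whatever whole genomes exist for their taxa and relatives. Distant pairs assigned to different taxa should stay separate, bearing in mind that copies usually differ by about 1% or less. Exact matches at separate loci in one genome support merging a tight pair. With so many uncultured lineages, expect sparse genome coverage, which makes absence uninformative and merges provisional. Give both counts for unresolved close pairs, and try to isolate and sequence the critical organisms from your own animals.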